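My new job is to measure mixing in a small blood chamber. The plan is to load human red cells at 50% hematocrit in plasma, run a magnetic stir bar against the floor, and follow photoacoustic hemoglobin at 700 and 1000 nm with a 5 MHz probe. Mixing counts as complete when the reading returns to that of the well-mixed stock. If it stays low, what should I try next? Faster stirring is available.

The endpoint requires the material to give the same response after handling as before. That is uncertain whenever handling can break the particles in a strongly scattering sample. Their contents remain, but the light may take shorter paths through them. This is a proposed mechanism only.

Here the bar can grind cells against the floor. A perfectly uniform chamber could then read low, and I would record poor mixing. Turning up the speed could widen the gap.

The fact I need is that near-infrared amplitude in blood this concentrated follows the cells that remain intact. Released hemoglobin does not keep the reading up: 20% lysis takes roughly 20% off the apparent total.

So before changing speed, I'll sample the top and bottom for spun hematocrit and an independent total hemoglobin assay. Equal totals matching the stock, with reduced hematocrit and red plasma, would mean mixed but damaged blood. I'll estimate the damage from the fractional signal loss against unstirred stock, corrected with same-donor standards containing 0–30% clarified lysate. If lysis explains the shortfall, I'll change to gentle rocking.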